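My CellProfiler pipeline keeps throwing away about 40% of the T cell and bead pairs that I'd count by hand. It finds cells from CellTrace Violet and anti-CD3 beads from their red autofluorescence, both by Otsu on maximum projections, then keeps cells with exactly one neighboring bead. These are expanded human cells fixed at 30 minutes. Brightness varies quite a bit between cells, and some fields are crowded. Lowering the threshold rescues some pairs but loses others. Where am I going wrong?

My best bet is segmentation errors that your one-bead filter turns into rejections. A high threshold misses dim cells, while a low one swells and merges bright cells until they touch extra beads.

Overlay outlines on about 20 missed pairs and match the fix to what you see:

- If dim cells are missing or shrunken, log-transform the violet image and try adaptive Minimum Cross-Entropy, with a window of two to three cell diameters.
- If cells merge, declump by Shape. Check the diameter limits too, since large blasts and clumps may be discarded automatically.
- If one bead splits into two, fill holes and increase declumping smoothing. Tune beads separately around their known diameter.
- If outlines look right but don't touch, expand beads by two or three pixels before counting contacts, since the bead itself contains no CellTrace.
- If a bystander bead disqualifies a real pair, filter on contact overlap instead of simple proximity.

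Maximum projections also merge objects at different heights, so try just the slices around the beads. If crowded fields still fail, use Cellpose through the RunCellpose plugin, and plate more sparsely next time.

Validate against fresh hand-counted fields from every condition before locking the settings. Activated cells spread and cluster more, so uneven losses could bias your comparison.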